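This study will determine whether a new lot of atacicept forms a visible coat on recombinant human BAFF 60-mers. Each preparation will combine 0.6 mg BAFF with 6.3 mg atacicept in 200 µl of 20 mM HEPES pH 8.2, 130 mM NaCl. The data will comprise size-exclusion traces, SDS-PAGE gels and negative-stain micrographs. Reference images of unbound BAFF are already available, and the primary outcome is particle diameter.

**Material analyzed.** Measurements will use the rewarmed cold pellet. Ice can precipitate virtually all of this complex, so analyzing the customary supernatant could wrongly suggest that no coated particles form.

**Decision rule.** No preparation will be classed as irreversibly crosslinked until a chilled aliquot has been returned to room temperature. Failure to clear will prompt dilution or additional receptor, with a monovalent binder as a fallback.

**Processing.** Preparations that clear will spend one hour on ice before brief centrifugation at 4°C. Supernatants will be checked for residual BAFF, and pellets will be dissolved in the starting buffer. Dissolution and all subsequent handling, including Superdex 200 Increase chromatography at 0.6 ml/min, will take place at room temperature. Early fractions will be stained with 2% uranyl formate at approximately 20 µg/ml.

**Interpretation.** Early elution alone will not count as success, because aggregates also elute there. We will require both proteins on the gel and discrete particles enlarged from roughly 220 Å toward 340 Å. Because the procedure has had little replication, recovery will be recorded for every preparation.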